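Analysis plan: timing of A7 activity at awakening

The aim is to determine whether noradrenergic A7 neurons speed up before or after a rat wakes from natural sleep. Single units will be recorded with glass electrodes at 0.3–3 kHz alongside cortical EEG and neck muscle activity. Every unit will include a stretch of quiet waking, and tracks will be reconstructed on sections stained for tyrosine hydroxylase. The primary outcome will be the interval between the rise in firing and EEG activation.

Cell selection will be fixed before any intervals are calculated, because admitting other neurons could shift the estimate. In rat A7, during both sleep and waking, putative noradrenergic spikes have an unusually delayed trough, yet overlap other spikes in duration and are mostly unnotched. Selecting by width would contaminate the sample, and selecting by notch would discard most of it.

On each upright mean waveform, we will calculate R = (onset to trough) / (onset to the baseline crossing after the peak). Ordinary units should give about 1.5; otherwise, landmarks and filtering will be reviewed. The threshold will sit in the histogram's gap, expected near 1.7. Units above it will count as putative noradrenergic only if located among stained neurons, with regular waking discharge around 1 Hz noted as corroboration.

A coauthor asks, "Can we count on that to give us the right cells?"

Not with certainty. Some other neurons pass, and an advantage over width combined with firing pattern has not been established. We will use R if a gap appears, and otherwise select by location and firing.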